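The sucrose preference test is supposed to measure reward in mice, as sweet solution drunk over all fluid drunk. I've been reading that an unaccustomed injection, even saline, can make them take more water, probably from stress. Preference sinks with sugar intake intact. My note: a proportion can move because something incidental has reached its denominator.

Now for my own job.

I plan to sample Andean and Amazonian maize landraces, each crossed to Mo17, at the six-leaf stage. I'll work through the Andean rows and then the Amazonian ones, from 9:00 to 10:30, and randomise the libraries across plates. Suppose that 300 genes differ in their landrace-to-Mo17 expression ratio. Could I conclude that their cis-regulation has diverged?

I too would be assuming that nothing incidental reaches the denominator unequally. Mo17 reads are my total fluid, and the later harvest is my injection. Some Mo17 alleles probably respond to the morning more strongly than their partners. Where they climb, Amazonian alleles will look weak, and where they decline, strong. For a steady trend, the error is the slope times the 45 minutes between my groups' average collection times.

So no, those 300 would be confounded. Even with both alleles in one cell, sampling order over this span can move more genes' ratios than population does. Shuffling libraries comes too late, and finding no trend within groups wouldn't clear me. I'll plant Andean and Amazonian hybrids side by side in randomised blocks, take them in turn, and log order, time and position. Then I'll fit population with block and a cubic for order, and compare the population effects with and without adjustment.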